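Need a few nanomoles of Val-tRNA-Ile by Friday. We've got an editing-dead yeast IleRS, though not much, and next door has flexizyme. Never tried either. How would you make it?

I'd use the editing-dead IleRS, since a few nanomoles should take little enzyme and needs no activated substrate. Check your tRNA first, because yeast IleRS relies on anticodon modifications and charges unmodified transcripts poorly.

Run a 20 µL pilot with 10 µM refolded tRNA, 1 µM enzyme, 10 mM valine, 4 mM ATP, 10 mM magnesium chloride, 30 mM KCl, 1 mM DTT and pyrophosphatase in 50 mM HEPES, pH 7.5, at 30 °C. Sample at 5, 15 and 30 minutes for acid-urea PAGE. The usual editing-site Asp-to-Ala mutant can charge severalfold more slowly than wild type, so if charging is still rising, try an hour before spending more enzyme. Use isoleucine-free valine, since traces compete strongly. If at least half charges, scale to 1 mL, which takes 1 nmol of enzyme and allows for losses.

Choose flexizyme if you have a transcript, the pilot is poor or enzyme runs short. Ask today whether next door has both dFx and valine dinitrobenzyl ester. Use 25 µM each of dFx and tRNA, 5 mM ester, 600 mM magnesium chloride and 20% DMSO in HEPES at pH 7.5, allowing about six hours or longer on ice.

Either way, quench with sodium acetate at pH 5 and ethanol precipitate, extracting first with acid phenol if you used protein. Store aliquots in dilute acetate at −80 °C.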